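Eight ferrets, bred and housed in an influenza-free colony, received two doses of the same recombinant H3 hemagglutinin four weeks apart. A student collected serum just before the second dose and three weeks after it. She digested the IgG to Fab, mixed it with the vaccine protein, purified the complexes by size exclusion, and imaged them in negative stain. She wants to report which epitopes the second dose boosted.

Question 1. These ferrets come from an influenza-free colony. Why does that matter when choosing the antigen for imaging?

Answer. The vaccine protein is the only hemagglutinin they have met. It both primed and boosted their B cells, so it is the right antigen and is sufficient alone.

Question 2. When would additional antigens be needed?

Answer. They would be needed if a related strain had primed the animals. A vaccine can recall memory cells through avidity even when their monovalent Fabs bind it too weakly to survive purification. Both bleeds should then also be mapped separately on the older strain. These ferrets have no such strain in their past.

Question 3. How should the student finish her analysis?

Answer. She should proceed with the complexes she has, estimating occupancy from side views and separating neighboring sites by three-dimensional classification. Sites that appeared or increased after the second dose count as boosted. As always, particle counts are not titers, and unseen sites are reported as undetected.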